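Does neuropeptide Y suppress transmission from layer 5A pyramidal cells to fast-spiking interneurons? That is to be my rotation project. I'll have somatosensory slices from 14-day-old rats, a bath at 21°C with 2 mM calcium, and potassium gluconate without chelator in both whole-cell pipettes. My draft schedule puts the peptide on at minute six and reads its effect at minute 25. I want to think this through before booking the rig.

My two measurements would sit at opposite ends of a rise that needs no peptide. This connection in rat slices becomes nearly twice as strong over the first 20–30 minutes, with fewer failures and a smaller second response relative to the first. The extra transmitter comes from the pyramidal cell being recorded, though why it releases more is unsettled. If the peptide halved transmission, I could end up writing "no effect". My draft would suit layer 2/3 pairs, which usually don't change.

First I need about five untreated pairs lasting 50 minutes from presynaptic break-in. I'll evoke two spikes 100 ms apart every nine seconds, plot the amplitudes, and exclude pairs with access resistance changes above 15%.

For the real test, I'll save minutes 0–10 as the description of the initial synapse, since the settled one is different. Stimulation will continue through minute 30, followed by 60 baseline sweeps that must show no trend. Vehicle pairs get the same spikes on the same clock. I'll book over an hour per pair and move the peptide to minute 39.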